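Heated in dilute buffer, a mutant protein can survive as well as its normal counterpart. Heated in a thick polymer solution resembling the cell interior, it fails sooner, probably because crowding encourages it to misfold or clump.

Seedlings slightly short of the hormone auxin can likewise look nearly normal on flat plates. Grown upright, in darkness and then light, their roots wander and degenerate, for unknown reasons. In each case, undemanding conditions conceal a real difference.

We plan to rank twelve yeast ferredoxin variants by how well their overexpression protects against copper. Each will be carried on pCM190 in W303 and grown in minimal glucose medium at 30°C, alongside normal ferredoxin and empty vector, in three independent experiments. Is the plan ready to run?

The variants are being compared in a background that may have no need of them, and where nothing is in short supply, good and poor parts perform alike. W303 probably has mitochondrial capacity to spare, making it as forgiving as buffer or a flat plate. Even normal ferredoxin will resemble empty vector, leaving nothing to rank.

Change the host to BY4741. Its mild defect in the respiratory regulator Hap1 permits ferredoxin rescue, which disappears when HAP1 is restored. Avoid antioxidant mutants, in which protection can vanish or become harm. Titrate copper nitrate around 0.6–1.1 mM, and confirm that normal ferredoxin beats empty vector before ranking anything. Keep W303 for testing whether weakened variants, replacing the native gene, increase copper sensitivity.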